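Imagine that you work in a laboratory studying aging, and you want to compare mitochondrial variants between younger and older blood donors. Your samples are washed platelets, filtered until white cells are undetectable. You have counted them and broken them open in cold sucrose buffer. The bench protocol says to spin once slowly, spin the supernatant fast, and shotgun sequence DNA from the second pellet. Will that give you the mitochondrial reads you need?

To decide, ask what other DNA could reach that pellet. In a tissue such as moth thorax, a great deal of nuclear DNA remains afloat after 1,000 × g, perhaps because the nuclei are small or broken. A pellet taken next at 6,000 × g is then no richer in mitochondrial DNA than the starting material. With such a tissue, you tune a middle spin to throw away the nuclear material and take your mitochondria from the liquid above it.

Now look at what is in our tube. Platelets have no nuclei, and the cells that do have been filtered out. There is no appreciable nuclear material for a middle spin to catch, and adding one would sacrifice mitochondria, of which each platelet has only a few. So we follow the ordinary protocol.

First, spin the lysate at 1,000 × g for 10 minutes at 4 °C. This settles unbroken platelets and large debris.

Second, move the supernatant to a clean tube, leaving a little behind so that you do not disturb the sediment.

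Third, spin that supernatant at 13,000 × g for another 10 minutes in the cold. Mark the outer side of the tube, because the pellet may be hard to see.

Fourth, extract DNA from the pellet and quantify it with a fluorescent dye. Expect a small amount, since the nuclear DNA that makes up most of a typical extract is missing, and choose a library kit suited to that input.

Fifth, give each donor a separate index, sequence the libraries and align the reads to the complete human reference.

Finally, remove duplicates and check that mitochondrial depth is adequate and comparable between age groups before you call variants. For this material, two spins are all the fractionation you need.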